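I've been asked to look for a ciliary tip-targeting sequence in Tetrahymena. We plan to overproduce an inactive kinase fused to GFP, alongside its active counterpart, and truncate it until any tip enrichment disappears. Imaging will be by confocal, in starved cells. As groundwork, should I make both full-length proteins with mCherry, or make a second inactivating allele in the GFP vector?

The whole series would inherit one attachment. Anything fastened to a protein can hide a surface or provide a sticky new one, and constructs sharing it can agree for that reason alone. I remember this from bacterial secretion, where some proteins enter host cells efficiently only with the reporter at one end, possibly because the other placement masks a signal. Good expression gives no warning.

For me, the reporter is GFP and the destination is the tip. A weakened kinase can show tip enrichment as a GFP fusion that it lacks with mCherry. The suggested explanation is that active kinase limits its own delivery, while the mutant becomes concentrated enough for GFP to self-associate. I could spend months mapping a sequence that merely supports an artifact.

The mCherry pair comes first. A tag can generate a location unique to the mutant, so a second allele won't exclude it, any more than tagged wild type, matched expression or additional clones would. I need an unrelated monomeric tag with the same promoter, linker and position. I'll verify that the retagged wild type is active, then compare base-to-tip profiles of all four at similar expression. Truncations start only if enrichment survives.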